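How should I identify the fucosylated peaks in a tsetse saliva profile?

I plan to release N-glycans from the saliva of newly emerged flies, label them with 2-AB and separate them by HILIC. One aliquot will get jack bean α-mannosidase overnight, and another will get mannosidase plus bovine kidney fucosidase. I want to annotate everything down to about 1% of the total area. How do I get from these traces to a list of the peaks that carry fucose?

Best answer: Small peaks can disappear from your two-enzyme digest without containing any fucose. Tsetse saliva has minor glycans ending in GlcNAc that partly survive mannosidase but vanish overnight when Sigma-Aldrich bovine kidney fucosidase is included, probably through trace β-N-acetylglucosaminidase in that preparation. Simply comparing your traces could put them on your list, so treat the missing peaks as candidates and do two more things.

First, digest a fresh aliquot with Streptococcus pneumoniae β-N-acetylglucosaminidase alone, in 10 μL of 50 mM sodium acetate for 16 hours at 37°C. Run it next to an undigested control. A candidate that disappears has terminal GlcNAc.

Second, get each candidate's composition by mass spectrometry of undigested material. Fucose accounts for 146 Da and GlcNAc for 203 Da. You need this even after a clear glucosaminidase result, since one glycan can have both.

List a peak as fucosylated only when its composition includes fucose, and leave off any whose sole support is disappearance from the two-enzyme trace.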